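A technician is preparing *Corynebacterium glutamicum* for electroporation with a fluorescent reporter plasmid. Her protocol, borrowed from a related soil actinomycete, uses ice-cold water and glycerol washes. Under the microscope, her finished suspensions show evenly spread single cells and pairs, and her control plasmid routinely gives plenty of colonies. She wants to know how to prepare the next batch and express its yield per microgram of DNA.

Start from what produces a colony. A cell must meet plasmid, become permeable during the pulse, survive and land on a selective plate.

Suppose N cells are pulsed, each with probability p of becoming a viable transformant. If a fraction f of the recovery mixture is plated, the expected count is C = N × p × f, ignoring growth during recovery. The total number of transformants is therefore C/f, and the efficiency for m micrograms of DNA is E = C/(m × f).

Washing can change p. Some actinomycetes clump in ice-cold washes, which probably hides interior cells from DNA and exposes them unevenly to the pulse. Such strains call for trying room-temperature washes.

Here, however, the cold-washed suspension consists of single cells and pairs, and it already transforms well. There are no buried cells for a warmer wash to expose.

She should keep her ice-cold washes and usual pulse, record m and f, and calculate E. As always, she should confirm that a no-DNA control gives no colonies and check transformants by PCR.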